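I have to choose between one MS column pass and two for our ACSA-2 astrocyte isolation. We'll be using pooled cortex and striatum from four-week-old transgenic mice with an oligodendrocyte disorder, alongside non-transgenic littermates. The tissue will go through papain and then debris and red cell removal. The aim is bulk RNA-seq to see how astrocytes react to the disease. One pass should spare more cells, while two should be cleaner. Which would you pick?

Two passes are workable, and I would use them, but they do not let you assume purity. In this kind of preparation, about a third of ACSA-2-selected cells can be positive for the oligodendroglial marker O4. The estimate is rough and the cause unsettled, so you cannot count on a repeat pass to clear them. If your genotypes contribute different amounts of oligodendroglia, the difference can show up as an astrocyte reaction.

The more important choice is whether to remove those cells beforehand. Take an ordinary eluate from each genotype and stain for ACSA-2, O4 and viability, together with a cell-permeant nuclear dye. Ask whether O4 sits on living, nucleated, single cells. Where it is mostly on debris or doublets, try cleaning the suspension better. Where intact cells carry it in quantity, or unequally by genotype, proceed as follows.

1. Apply Fc block to the cleaned suspension.
2. Label with anti-O4 MicroBeads, Miltenyi 130-094-543, at the datasheet amounts, and run a magnetic column. Your astrocytes are in the flow-through.
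3. Treat the flow-through with ACSA-2 MicroBeads, 130-097-678, and do your two MS passes, keeping the retained fraction each time.
4. Assess a small sample with ACSA-2-APC and O4-PE at 1:75 each for 15 minutes at 4 °C, followed by DAPI and flow cytometry.
5. On the first attempt, hold back half of the suspension for ACSA-2 selection only. Compare how many astrocytes each half yields, and run qPCR for Mag or Mog against an astrocyte marker, in case beads are obscuring the O4 stain.

Expect most of the O4 signal to go, possibly along with some astrocytes. Myelin genes can nonetheless appear among your strongest upregulated hits, and they remain possible carry-over until shown inside astrocytes.

Use two passes alone if the pilot shows few O4-positive cells in both genotypes. If they are common or unequal, deplete first, and turn to fluorescence sorting should yield be poor or myelin transcripts fail to drop.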